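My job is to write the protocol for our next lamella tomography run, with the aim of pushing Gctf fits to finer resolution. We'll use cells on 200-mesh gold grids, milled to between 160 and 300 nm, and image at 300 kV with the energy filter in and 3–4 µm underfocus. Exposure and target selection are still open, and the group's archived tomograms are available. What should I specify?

A fit assigns one defocus to an image, yet these specimens extend a long way along the beam, some nearly twice as far as others. So a faint signal could have two explanations. It may be buried in random noise, which more counts will cure. Or contributions from different layers may be cancelling, and they will cancel just as well however many counts I collect.

Here each layer makes its own Thon rings, and they disagree most at high frequency. That probably explains a known behaviour of untilted lamella images: going from roughly 1 to 9 e⁻/Å² lifts the confidence score but leaves the fitted resolution about where it was. If I tuned exposure by the score, I would report an improvement with no finer fits to show for it.

Since resolution goes with local thickness, the protocol needs a thickness limit. I'll pull from each archived series the image taken square to the lamella plane, list score and resolution in separate columns, and plot resolution against the thickness measured in its tomogram. Until that plot gives me a number, I'll specify milling to 180 nm or less and choosing the thinnest areas, with the figure marked provisional. The first new lamellae will be checked for both thickness and fit extent, and any comparison of exposures will use equally thick areas.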